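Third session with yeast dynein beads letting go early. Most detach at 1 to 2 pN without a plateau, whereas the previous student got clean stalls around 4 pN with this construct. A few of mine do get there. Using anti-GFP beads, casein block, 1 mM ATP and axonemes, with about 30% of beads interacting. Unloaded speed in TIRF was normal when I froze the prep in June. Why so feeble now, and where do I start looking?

My best bet is that much of the dynein has deteriorated in storage or thawing. The few normal stalls suggest that healthy motors remain and the calibration is roughly right. June's speed says little about today's aliquot, and damaged motors can still move unloaded. Your 30% counts those too, so adding more protein would only disguise the problem with multiple motors.

Start by thawing an untouched aliquot and repeating the TIRF assay, comparing motile fraction, run length and speed with June. Then trap it alongside the previous student's prep, or any proven one, using the same beads, buffers and axonemes. If only yours fails, try microtubule binding and ATP release to remove dead motors, and purify again if that doesn't restore stalls. If both fail, look at the assay.

The next suspect is the bead linkage. Old antibody beads can leave motors poorly attached or adsorbed directly in awkward orientations. Preblock some beads with excess free GFP before adding dynein, which should nearly abolish motility. If it doesn't, or the batch is months old, couple fresh beads and block before adding motor.

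Third come the buffer and tracks. Extra salt weakens microtubule binding, and exhausted scavenger allows damage in the trap, especially with polystyrene beads. Match the previous recipe exactly, with fresh Mg-ATP, DTT and scavenger, and change chambers every 30 to 45 minutes. Beads that start strong and fade suggest photodamage, while failures clustered on particular axonemes call for a new batch or taxol microtubules.

Finally, compare trap stiffness with the old records. In a softer trap, dynein must walk farther and may let go before stalling: 4 pN takes 200 nm at 0.02 pN/nm, but only 80 nm at 0.05. Recalibrate at your working height and match their setting.

Before any bench work, sort your existing traces by bead. Consistently strong and consistently weak beads point to motors or attachment, whereas occasional stalls from every bead point to stiffness or buffer.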